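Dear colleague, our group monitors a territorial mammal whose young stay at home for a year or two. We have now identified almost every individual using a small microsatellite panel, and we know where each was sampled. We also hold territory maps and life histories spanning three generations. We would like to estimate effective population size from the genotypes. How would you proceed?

What stands out is your almost complete coverage, including young still at home. You will need to thin close kin, and the distance you use may strongly affect the answer. A generous radius sounds cautious, since fewer siblings should raise a sibship estimate. Yet going well beyond one territory can lose a third to nearly half of it. This is poorly established across species, so check it directly.

Treat each generation separately. Simulate known relationships to choose a first-degree threshold, then remove one animal from each such pair within about one mapped home range. Run full-likelihood COLONY under your species' mating system, retaining a sample of the same order as Ne. Report narrower and wider distances too, with random subsamples of equal size as controls.

Next, calculate (kN − 1)/(k − 1 + V/k), taking N as territorial adults and k and V as the mean and variance of offspring that secured territories, from completed lives only. Prefer the distance that tracks this demographic Ne through all three generations. Pack count approximates it in European wolves, but your species needs its own calibration.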